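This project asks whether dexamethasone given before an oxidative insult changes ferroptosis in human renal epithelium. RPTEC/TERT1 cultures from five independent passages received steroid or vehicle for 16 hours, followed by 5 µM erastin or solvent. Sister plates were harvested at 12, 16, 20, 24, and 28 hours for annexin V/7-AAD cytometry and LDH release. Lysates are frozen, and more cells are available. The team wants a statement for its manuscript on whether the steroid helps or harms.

**Rationale.** We will report an effect for each harvest. Dexamethasone can increase early death yet leave more survivors hours later, probably as receptor-dependent iron storage overcomes glutathione depletion. One endpoint or a pooled average could miss this. The pattern is established in only one line, so we will test for it here.

**Primary analysis.** Within each passage and harvest, R will equal the double-negative fraction under dexamethasone plus erastin divided by that under vehicle plus erastin. We will model log R with categorical time and a random passage effect, so the time term tests the treatment-by-time interaction. Declaring reversal requires that interaction, plus simultaneous confidence intervals placing R below 1 early and above 1 late. If most controls remain alive at 28 hours, we will extend sampling.

**Validation.** LDH should agree in direction. Fresh cultures will test C11-BODIPY oxidation and rescue by ferrostatin-1 and deferoxamine.

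**Mechanism.** We will measure glutathione, ferritin heavy chain, and live-cell labile iron in both phases, including steroid-only controls. We will attribute protection to iron storage only if ferritin knockdown or iron repletion weakens it.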